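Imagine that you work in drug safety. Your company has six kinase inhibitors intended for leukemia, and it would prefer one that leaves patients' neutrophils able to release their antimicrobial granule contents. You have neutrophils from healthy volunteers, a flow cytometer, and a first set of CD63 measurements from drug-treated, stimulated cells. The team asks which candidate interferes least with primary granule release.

Measure released myeloperoxidase, or MPO, and give every drug its own unstimulated baseline. Why go to that trouble? CD63 rides on other vesicles besides primary granules. You could see half the usual staining and reassure the team, although MPO release has stopped altogether. With a drug acting on another pathway, the two might match, so you cannot even trust the order. A drug may also lower resting CD63. If controls rise fivefold, halving the baseline adds 12.5 points of apparent inhibition when you use a shared reference.

First, pilot your stimulus. MPO may climb just twofold, so let the variability tell you how many repeats you need.

Second, set up stimulated and unstimulated wells for all six drugs and vehicle, with identical cell numbers and exposure times.

Third, chill and spin after stimulation. Store the supernatants with protease inhibitors at −80°C. For the MPO ELISA, try dilutions around 1:30 to 1:50 and stay within the standard curve.

Fourth, stain the unpermeabilized pellets for viability, a neutrophil marker and CD63, recording intensity and percent positive. Set toxic treatments aside, because dying cells spill MPO.

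Fifth, work out each readout within each experiment. Percent inhibition equals 100 × [1 − (drug stimulated − drug unstimulated)/(vehicle stimulated − vehicle unstimulated)]. Average at least three independent experiments. Your most sparing candidate has the lowest MPO inhibition, and candidates within noise of each other are tied.

Finally, show CD63 too, including its resting level relative to vehicle and its fold rise. If baselines shift, permeabilize some cells and examine total CD63. If readouts conflict, believe the cargo and try to confirm with elastase. If you stimulate with particles, check uptake.

Bear in mind that the evidence is slim and comes from mouse cells, largely knockouts. Short drug exposures may move baselines less, and your paired wells will tell you whether they do.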